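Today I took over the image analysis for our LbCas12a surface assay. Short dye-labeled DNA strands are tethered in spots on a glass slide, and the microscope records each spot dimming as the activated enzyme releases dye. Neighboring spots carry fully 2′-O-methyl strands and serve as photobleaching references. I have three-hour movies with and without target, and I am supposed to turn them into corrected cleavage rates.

Those reference spots sit in the same activated enzyme as the test spots. LbCas12a can cut fully 2′-O-methyl strands, and phosphorothioate ones too. Here cutting removes dye, so I would mistake it for bleaching, overcorrect, and underestimate the rates.

I will ask for reference strands with locked nucleic acid (LNA) at every nucleotide, including any in the tether. Partial substitution leaves places to cut, and a single cut can release the dye.

The evidence is sparse, results differ across labs, and a surface may change things, so I need my own check. I will expose slides to 50 nM enzyme and 50 nM guide at 37 °C, with and without 20 nM target, for four hours under identical illumination. LNA spots should fade equally in both conditions, while DNA spots should dim much faster with target. I will also digest 500 nM free strand, stop aliquots at 65 °C for 10 minutes, and require only full-length material on a 20 percent polyacrylamide, 8 M urea gel.

Meanwhile, I can estimate bleaching from the target-free movies.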